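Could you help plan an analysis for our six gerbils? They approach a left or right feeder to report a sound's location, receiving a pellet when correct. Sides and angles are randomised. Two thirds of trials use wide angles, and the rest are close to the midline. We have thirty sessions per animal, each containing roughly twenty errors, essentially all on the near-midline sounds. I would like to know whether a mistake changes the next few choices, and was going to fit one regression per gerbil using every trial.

Your plan suits these data. Pooling becomes misleading when an animal has spells of ignoring the sound and returning to one feeder. Those spells produce runs of same-side errors that can hide a tendency to switch, and they call for a latent-state model to separate the trials. However, a gerbil in such a spell would miss about half the wide-angle sounds. Yours meet those sounds constantly and essentially never miss them, so their errors come from difficult judgements made while listening.

1. Keep every completed trial in order. Build the history within each session, so that yesterday's last choice never predicts today's first.

2. For lags k from one to seven, code win_k as +1 for a rewarded right choice, −1 for a rewarded left choice, and zero for an error. Code err_k the same way for unrewarded choices, with zero for a success.

3. Fit each gerbil with logit P(right) = session bias + angle terms + Σ(a_k·win_k + b_k·err_k). Nearly perfect wide-angle performance can make the angle coefficients very large, so use a weak penalty if the fit will not converge.

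4. Plot both sets of weights against lag. A negative b_k means that the gerbil avoids the feeder where it failed, and a positive one means that it returns there. The a_k weights give the corresponding effect of reward.

5. Check the fit by comparing predicted and observed choices on held-out sessions. Concentrate on near-midline trials, where history has room to affect the decision.

6. Report each animal's weights, the group mean with an interval across animals, and the error counts. With six gerbils, a small effect may remain uncertain.

You can interpret the resulting error weights directly, whichever sign they take.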